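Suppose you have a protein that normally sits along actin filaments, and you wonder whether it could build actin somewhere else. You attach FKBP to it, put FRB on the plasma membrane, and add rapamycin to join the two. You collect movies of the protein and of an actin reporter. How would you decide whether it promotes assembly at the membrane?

Ask first whether it got there. Rapamycin cannot pull anything across a cell. It only holds partners together once they meet, and a protein clinging to filaments may seldom meet the anchor. You could call a perfectly active protein inactive. So put free FKBP in the same cell, in another color. If that moves while your protein lingers, try taking the filaments away for a while.

You do this by adding latrunculin A at 500 nM along with rapamycin at 1 µM. As the network dissolves, your protein comes loose and the membrane catches it. Watch minute by minute for small actin nodes and a bright rim of your protein, which should take around 15–20 minutes. Now wash three times, quickly, in warm medium that keeps the rapamycin and omits the latrunculin. Stay at the microscope! Actin starts growing back within two or three minutes, and you want to see where, compared with cells that never received rapamycin.

Our experience here comes from one overexpressed formin, DAAM1, so check recruitment and adjust the dose for your own protein.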